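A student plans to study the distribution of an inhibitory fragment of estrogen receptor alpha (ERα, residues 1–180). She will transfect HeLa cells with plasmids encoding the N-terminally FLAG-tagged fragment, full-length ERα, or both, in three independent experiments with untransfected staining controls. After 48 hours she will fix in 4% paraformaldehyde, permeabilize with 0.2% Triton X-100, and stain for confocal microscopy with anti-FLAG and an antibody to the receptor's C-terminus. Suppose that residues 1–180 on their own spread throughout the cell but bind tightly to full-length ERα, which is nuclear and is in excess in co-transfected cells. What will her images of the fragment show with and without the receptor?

I start with what this kind of staining needs: a protein that is held in place by fixation, an accessible epitope, and antibodies that distinguish the two products. It works most easily for sizeable or anchored proteins, whereas this fragment is only about 20 kDa and largely disordered. Could it wash out and leave a falsely nuclear picture? It has lysines and an amino terminus for cross-linking, the tag adds more lysines, and she fixes before adding Triton. Some loss is possible, but erasing the cytoplasmic pool would take nearly complete, selective extraction, which is unlikely.

Next I wonder whether the charged FLAG tag could disturb binding to the receptor, and hence inhibition. To change the images, it would have to weaken a tight interaction so much that most fragment stayed free despite excess receptor. Eight residues at the end of a flexible 180-residue chain are unlikely to do that, and nothing here places the binding site at the extreme N-terminus. FLAG is also not a localisation signal. Inhibition would need its own assay, but she is asking about distribution.

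The antibodies suit the material. The fragment lacks the C-terminal epitope, the receptor lacks FLAG, and HeLa cells have essentially no endogenous ERα to recruit the fragment when it is expressed alone. The fragment is also small enough to diffuse through nuclear pores, so a nuclear binding partner can trap it without its having an import signal.

I therefore expect diffuse FLAG staining in both cytoplasm and nucleus when the fragment is alone. With full-length ERα, it should become predominantly nuclear, overlapping the C-terminal antibody signal and leaving much fainter cytoplasm. Any cell in the co-transfected dish that expresses little or no receptor should retain the diffuse pattern.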